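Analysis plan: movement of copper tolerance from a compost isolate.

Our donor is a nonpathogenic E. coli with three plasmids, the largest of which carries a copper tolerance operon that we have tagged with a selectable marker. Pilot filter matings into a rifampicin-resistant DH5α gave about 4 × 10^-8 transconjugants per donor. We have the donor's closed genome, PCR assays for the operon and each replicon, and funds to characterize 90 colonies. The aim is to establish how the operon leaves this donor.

The usual approach would be to type 90 DH5α colonies, but that could make one route look exclusive while hiding others. At about 10^-7 per donor or below, selection may recover rare rearrangements, and the recipient can determine which appear, even among recA⁻ laboratory E. coli. Deeper sampling cannot remove that bias.

1. We will mate each of four independent donor cultures in parallel with counterselectable DH5α, HB101 and E. coli C.

2. We will type 30 colonies per recipient, spread across matings, for the operon and all three replicons. Detecting a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, within that recipient only. We will report recipients separately and add a fourth if they disagree.

3. We will compare long reads from each product with the donor genome. A slightly enlarged plasmid that gained the operon will suggest transposition, and two replicons on one molecule will indicate fusion. A lone replicon will not establish self-transfer, since a helper may have stayed behind or been lost.

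4. We will transform representatives of each product into one plasmid-free host and mate them into both a common recipient and their original recipient. A large rise in frequency will suggest that rearrangement limited the first round, while no transfer will suggest helper dependence. We will approximate the rearrangement frequency as the first-round frequency divided by the conjugative plasmid's own transfer frequency.

5. We will test the original copper plasmid alone, with the suspected helper, and with a transfer-defective helper. Transfer only with the intact helper will demonstrate dependence. Negative results will carry detection limits.

Evidence for the recipient effect is narrow and results differ between laboratories, so step 2 also checks whether it applies here. We will not interpret recovered proportions as rates in compost.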